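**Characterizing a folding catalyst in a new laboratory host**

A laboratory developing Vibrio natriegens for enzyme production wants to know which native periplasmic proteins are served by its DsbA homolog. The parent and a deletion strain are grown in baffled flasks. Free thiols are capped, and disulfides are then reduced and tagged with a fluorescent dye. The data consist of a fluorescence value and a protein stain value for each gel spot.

Such measurements show whether a disulfide is present, whatever made it. With plentiful oxygen, background oxidation can close bonds faster than growth supplies new protein, so a true substrate may be almost fully oxidized without its catalyst.

The remedy is to restrict oxygen during growth. Inoculate both strains thinly into buffered glucose medium with suitable salt, in screw-cap tubes filled to the brim and sealed. Keep a pair of flasks for comparison. Harvest before growth levels off, transferring directly into cold TCA at 10% final concentration. After labeling, scale both signals to abundant cytoplasmic proteins. Then calculate the following separately for tubes and flasks:

dependence = (parent label / parent stain) / (mutant label / mutant stain)

A repeatable value of 1.5 or more marks a candidate, although dependence in tubes does not establish a requirement in air.

This reasoning comes from E. coli and needs checking in another species. Establish a sealed-tube growth curve first, and test whether a likely substrate becomes more reduced in the mutant while staying oxidized in the parent.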